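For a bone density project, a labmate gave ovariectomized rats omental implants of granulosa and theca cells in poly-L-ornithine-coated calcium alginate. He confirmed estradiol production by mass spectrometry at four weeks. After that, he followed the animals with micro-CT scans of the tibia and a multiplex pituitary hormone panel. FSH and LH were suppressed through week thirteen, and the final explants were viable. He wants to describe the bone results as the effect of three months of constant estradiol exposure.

Most people would first take the quiet pituitary panel as proof of constant exposure. With these implants, however, estradiol may dwindle from about day 40-60 while FSH and LH stay down, with inhibin possibly helping to hold FSH. Steady progesterone and living cells would not settle the matter either.

He should measure estradiol in any banked sera, and collect weekly values through day 90 in the next cohort. Calcium gels sustain output in some laboratories, and the discrepancy is unexplained, so he cannot assume either stability or loss.

If estradiol alone has fallen, the gel is a better first suspect than luteinization. He should stain early and late explants for mineral and compare calcium capsules with otherwise identical strontium ones. Strontium may avert both deposits and decline, although the evidence is slight and calcification is not a proven cause. Because strontium itself affects bone, each crosslinker needs its own empty-capsule controls, alongside ovary-intact rats. Until he has late estradiol values, the word "constant" should come out.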